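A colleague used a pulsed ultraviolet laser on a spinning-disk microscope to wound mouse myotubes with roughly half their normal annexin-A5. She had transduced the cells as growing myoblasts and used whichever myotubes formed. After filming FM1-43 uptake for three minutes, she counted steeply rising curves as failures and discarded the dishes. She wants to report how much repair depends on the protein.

Repeat the experiment on gridded dishes, photographing each target and scoring it as attached or missing an hour after injury. Whatever the laser, incomplete knockdown can make around half the curves uninterpretable, so counting only steep ones can understate failure. Compare the missing fraction of all wounded cells with scrambled controls. Add the shRNA about eight hours into differentiation, because annexin-poor myoblasts may never fuse. This approach has had mixed results elsewhere, so check that uninjured neighbors remain attached and that the remaining targets pass a viability stain.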